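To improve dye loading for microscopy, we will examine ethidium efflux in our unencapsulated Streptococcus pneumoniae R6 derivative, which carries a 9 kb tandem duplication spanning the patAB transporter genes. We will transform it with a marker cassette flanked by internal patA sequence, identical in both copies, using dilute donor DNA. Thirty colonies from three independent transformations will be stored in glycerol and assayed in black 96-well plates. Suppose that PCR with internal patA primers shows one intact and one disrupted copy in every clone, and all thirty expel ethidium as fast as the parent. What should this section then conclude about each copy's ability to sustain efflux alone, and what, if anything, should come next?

It is tempting to reason that the cassette lands in either copy at random, so thirty clones must include both kinds of knockout, and each copy must therefore work alone. With equal targeting, the chance of missing one kind would indeed be tiny. But that reasoning assumes that a clone showing an intact band and a disrupted band has exactly two copies, and we should ask whether it might have more.

Tandem repeats readily expand and contract by recombination. Transformation can itself generate duplications in pneumococcus, and unequal exchange between sister chromosomes can turn two copies into three. A clone could then carry one disrupted copy and two intact ones. Internal primers would give the same two bands, because they report which sequences are present, without their position or a reliable count. Still, for this to explain all thirty clones, expansion would have to be common or already present in the parent. That is possible, but unproven.

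There is also a reason the two positions might differ. A duplication creates a new junction, which can place the second copy behind a strong, unrelated promoter. That copy might then supply nearly all the efflux. Would we not see slow clones whenever it was hit? Only if those clones were recovered. Identical sequence makes pairing similar, but strong transcription through the cassette could affect marker expression or survival under selection. Independent transformations would all share that bias. Thirty fast clones could therefore all have lost the same dispensable copy. Dilute DNA makes double hits unlikely, but does nothing to establish which copy was hit.

How strong is that objection? Pneumococcal recombination depends mainly on homology, patAB is dispensable in ordinary culture, and a cassette with its own promoter should be selectable at either position. Complete bias is not the natural expectation. However, unchanged efflux after losing half the active genes also needs explaining, and one dominant copy would explain it neatly. The stored clones can settle this cheaply.

Conclude for now only that efflux survives one patA disruption; each copy's sufficiency is plausible but unproven. Next, map the cassette in the stored clones by long PCR anchored at the duplication junction and unique outer flanks, and check copy number in representatives. Claim that each copy suffices only once both insertion positions are found in fast, two-copy clones.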